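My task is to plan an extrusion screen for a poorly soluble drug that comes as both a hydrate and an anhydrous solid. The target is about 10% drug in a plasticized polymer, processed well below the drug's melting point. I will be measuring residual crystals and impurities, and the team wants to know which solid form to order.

Above all, I must let the hydrate meet polymer that is already flowing. I will melt polymer and plasticizer upstream, cool as much as the drive tolerates, and put the hydrate in through its own feeder right before an intensive kneading block.

Simply comparing two preblends could send me to the wrong form. Carbamazepine dihydrate goes amorphous near 60 °C in premelted Soluplus and vitamin E succinate, where anhydrous drug leaves crystals, yet working experience says the gap closes when everything is fed together. Whether my drug shares that benefit is untested.

That gives me three runs at identical dry loading and settings: hydrate downstream, anhydrous downstream and hydrate preblended. I will use polarized light to catch what diffraction overlooks, and assay impurities because preblended drug travels through the hottest zones.

Crystals everywhere would mean trying again with less drug or stronger kneading. A control with neither crystals nor degradation wins on simplicity. If the downstream hydrate alone passes, I will order the hydrate and book the second feeder.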